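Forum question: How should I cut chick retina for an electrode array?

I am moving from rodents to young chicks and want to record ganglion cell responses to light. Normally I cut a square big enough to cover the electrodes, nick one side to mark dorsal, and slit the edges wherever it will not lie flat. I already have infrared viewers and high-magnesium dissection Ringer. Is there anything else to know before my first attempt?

**Best answer:** Change the shape. You want a smooth disc or oval, with no nick and no slits. Avian retina is prone to spreading depression, in which depolarisation travels outward from minor damage at a few millimetres per minute. Corners are common starting points, even with extra magnesium, so one bad edge can silence your entire array.

While flattening the dorsal retina on filter paper, watch where it creases. Once it is isolated, cut a piece roughly 2–3 mm wide from a region that stayed flat throughout, and curve off all the corners before moving it. If avoiding a crease leaves some electrodes bare, leave them bare. Record dorsal in a drawing.

Move the tissue on a spoon, holding only its margin, then remove the gripped part with a curved cut and position it with a brush.

This is practical experience, and nobody should promise you a particular improvement from shape alone. Check that repeated flashes give steady responses. If you see cloudiness advancing, inspect its starting point and correct that fault next time.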